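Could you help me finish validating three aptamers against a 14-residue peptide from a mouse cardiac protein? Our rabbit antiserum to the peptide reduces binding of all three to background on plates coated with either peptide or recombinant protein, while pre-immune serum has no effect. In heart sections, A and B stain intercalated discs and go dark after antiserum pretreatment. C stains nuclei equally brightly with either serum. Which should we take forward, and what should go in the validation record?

Take A and B forward, and set C aside because its nuclear staining is probably off-target.

Persistent staining can mislead when an antiserum occupies only part of a peptide and the aptamer binds the remainder. Your plate results remove that concern. This serum stops C from binding both the peptide and the protein, so it does obstruct C's site. Testing for simultaneous binding on beads would repeat a question you have already answered. You can complete the ordinary blocking analysis.

1. Use adjacent sections from several hearts, with identical fixation and antigen retrieval. Keep to the serum lot used on the plates. Your existing slides will do if they meet these conditions and include the controls below.
2. For each aptamer, compare pretreatment with antiserum against pre-immune serum at the same dilution. Hold aptamer concentration, incubation time and washing constant.
3. Include a section without aptamer to measure detection background, and one with a scrambled oligonucleotide carrying the same label. Nuclei often retain DNA probes nonspecifically, so the latter is especially useful for C.
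4. Image everything at the same settings, avoiding saturation. Measure discs and nuclei separately, and subtract the matching background.
5. Divide the corrected signal after antiserum by the corrected signal after pre-immune serum. Values near zero indicate blocking, and values near one indicate none. Loss of A and B staining in the same run shows that the serum worked in the sections.

If the pattern holds, record that A and B give staining consistent with recognition of the intended protein. For C, record that it binds the purified target, but that its tissue signal resists a serum known to prevent this binding. I would not spend more sections trying to rescue it as a stain.

Blocking does not identify what C binds in nuclei, nor does it exclude a related protein recognised by A, B and the serum alike. If knockout hearts are available, use them as the stronger check on A and B.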